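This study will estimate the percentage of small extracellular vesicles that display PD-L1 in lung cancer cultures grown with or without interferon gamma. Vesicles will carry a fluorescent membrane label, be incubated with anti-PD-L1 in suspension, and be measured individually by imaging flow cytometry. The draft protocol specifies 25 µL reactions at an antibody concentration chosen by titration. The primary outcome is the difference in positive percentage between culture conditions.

A vesicle is scored positive when it binds enough antibody to cross the gate, so each percentage reflects the incubation as well as the biology. For CD63 on certain melanoma vesicles, a 25 µL incubation can read about fourfold below a 100 µL one despite an apparent titration plateau. CD81 and CD9 on those vesicles are unaffected. Whether PD-L1 on lung cancer vesicles suffers is an open question, which we will settle for our antibody before comparing treatments.

One preparation from each condition will be divided into triplicate 25 and 100 µL reactions, each containing 1 × 10^7 labelled vesicles counted by cytometry. All will use the titrated antibody concentration, so the larger reactions receive four times the mass. Each volume will have a matched isotype control, and washing and acquisition dilution will be uniform.

The main analysis will retain that vesicle input and use one volume throughout. We will adopt 25 µL if the volumes agree in both conditions, and 100 µL if it gives a higher percentage in either.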